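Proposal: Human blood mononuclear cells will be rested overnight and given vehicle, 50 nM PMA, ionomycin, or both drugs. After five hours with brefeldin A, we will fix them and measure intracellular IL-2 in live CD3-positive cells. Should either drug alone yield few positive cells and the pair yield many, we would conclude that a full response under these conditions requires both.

Review: A claim that two inputs are required always makes me check what is being measured. A requirement established for a final product can fail when transferred to an upstream step, which one input may supply. That happens with NF-κB: 50 nM PMA alone shifts IκBα and phospho-p65 in essentially all T and B cells at 30 minutes, probably through protein kinase C, although monocytes show no robust response.

This proposal, however, measures IL-2, the very product for which the requirement was established. Its transcription needs calcium-dependent NFAT alongside NF-κB and AP-1, so a T cell can activate NF-κB and still make almost none. The proposed result would support the conclusion as written. Run the four conditions as planned, with PMA plus ionomycin as the positive control.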